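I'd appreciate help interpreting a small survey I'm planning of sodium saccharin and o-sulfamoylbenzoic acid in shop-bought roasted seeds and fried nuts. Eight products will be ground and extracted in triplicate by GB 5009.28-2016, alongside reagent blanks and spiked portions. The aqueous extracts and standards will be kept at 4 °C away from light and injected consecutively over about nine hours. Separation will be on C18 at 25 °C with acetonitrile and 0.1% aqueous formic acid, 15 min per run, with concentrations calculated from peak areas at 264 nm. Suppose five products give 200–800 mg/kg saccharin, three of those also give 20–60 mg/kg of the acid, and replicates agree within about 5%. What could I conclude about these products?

Absorbance at 264 nm registers any suitable chromophore eluting at the expected time, including seed phenolics and roasting products. Reagent blanks and spikes cannot exclude these. However, if the analytes were absent and ordinary roasting products were responsible, similar peaks would be expected across comparable foods regardless of sweetening. Instead, three products lack saccharin and the acid appears only alongside it. These negatives are useful, if imperfect, matrix controls. Interference large enough to mimic 200–800 mg/kg saccharin is unlikely, while the smaller acid peak is less secure and merits spectral or mass confirmation before formal reporting.

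Hydrolysis while awaiting injection could also produce the acid. It would require conversion of roughly several percent to a tenth of the saccharin within nine hours. Appreciable hydrolysis needs heat or harsh pH, so conversion in cold, dark extracts should be negligible, as should loss of the acid. Contact with formic acid on the column lasts only minutes at 25 °C. Substantial conversion would also produce a growing acid peak in the saccharin standards and drift between replicates injected hours apart.

The results can therefore be taken as showing that five products contain about 200–800 mg/kg saccharin, consistent with added sweetener, and that three of these very probably contain 20–60 mg/kg o-sulfamoylbenzoic acid, given satisfactory spike recoveries. The remaining results are below the method's detection limits. The survey does not establish whether the acid arose during cooking, during storage or as a sweetener impurity, and eight products cannot give a market-wide prevalence.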